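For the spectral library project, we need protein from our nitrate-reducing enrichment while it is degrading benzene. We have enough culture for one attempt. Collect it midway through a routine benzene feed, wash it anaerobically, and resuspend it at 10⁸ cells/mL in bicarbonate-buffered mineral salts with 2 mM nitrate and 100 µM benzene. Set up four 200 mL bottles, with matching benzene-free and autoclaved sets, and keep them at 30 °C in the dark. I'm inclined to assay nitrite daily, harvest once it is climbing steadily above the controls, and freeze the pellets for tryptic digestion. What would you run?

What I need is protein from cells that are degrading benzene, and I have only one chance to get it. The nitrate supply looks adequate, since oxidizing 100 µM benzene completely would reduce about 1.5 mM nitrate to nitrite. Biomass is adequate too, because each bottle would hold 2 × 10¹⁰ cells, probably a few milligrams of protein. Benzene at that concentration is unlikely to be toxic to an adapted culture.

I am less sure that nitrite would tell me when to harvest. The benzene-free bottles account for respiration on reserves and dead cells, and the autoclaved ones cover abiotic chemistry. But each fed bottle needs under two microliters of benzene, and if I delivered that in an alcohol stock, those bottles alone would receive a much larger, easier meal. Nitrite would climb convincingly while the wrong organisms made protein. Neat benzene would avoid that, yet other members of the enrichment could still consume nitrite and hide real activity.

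Could either problem make me harvest the wrong cells, once the benzene goes in neat? The cells are washed and the medium is mineral salts, so benzene is the only organic donor being added and the only difference between the two live sets. Nitrite that keeps climbing above the benzene-free bottles is therefore reasonable evidence of benzene oxidation. Consumption of nitrite would shrink that gap, but it would not create one. The cells are also dense and were collected while active, so I am not waiting for a few degraders to grow up.

I'll run the experiment as proposed, with four fed bottles and the matching benzene-free and autoclaved sets at 30 °C in the dark, delivering the benzene without a carrier solvent. I'll assay nitrite daily, and if it stays flat for several days, one headspace benzene reading will help distinguish a lag from hidden activity. Once it is rising steadily above the controls, I'll pellet the cells cold and freeze them for tryptic digestion.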